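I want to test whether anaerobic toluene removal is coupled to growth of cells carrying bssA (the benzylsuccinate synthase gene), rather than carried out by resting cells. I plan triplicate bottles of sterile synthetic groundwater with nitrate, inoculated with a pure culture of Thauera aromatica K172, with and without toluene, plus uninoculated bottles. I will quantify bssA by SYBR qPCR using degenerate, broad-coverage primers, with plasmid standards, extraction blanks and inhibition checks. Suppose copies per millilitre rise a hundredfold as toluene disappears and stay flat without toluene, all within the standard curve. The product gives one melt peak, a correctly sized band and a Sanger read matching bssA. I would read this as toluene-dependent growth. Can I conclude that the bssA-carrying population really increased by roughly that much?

For copies per millilitre to mislead you, something between the cells in the bottle and the fluorescence signal would have to change substantially over the incubation.

The first candidate is copies per cell. Dividing cells carry partly replicated chromosomes, so they can hold more bssA than a resting inoculum. That could plausibly shift the ratio twofold or a few-fold, but falls far short of a hundredfold. Induction by toluene raises transcript levels, which a DNA assay does not count. DNA from dead cells could linger, but it first had to be made by growth, and extensive death is not expected while cells are actively consuming their substrate.

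Next come sampling and extraction. Cells sticking to the glass as the culture grows would make you underestimate the increase. Poor recovery from sparse early samples could exaggerate it, but recovery would improve with biomass only if biomass had actually risen. Release of inoculum cells or DNA simply with time should also appear without toluene, where your counts stay flat. Your blanks and inhibition checks cover contamination and changing inhibition.

At amplification, degenerate primers can copy unintended targets or favour some bssA variants. You have one strain, however, so the target sequence is the same throughout, and a constant bias against the plasmid standard cancels in the fold change. The melt peak, band and sequence support the product's identity, and all values lie within the standard curve. Finally, the uninoculated bottles account for toluene lost to stoppers or leakage.

Yes, you could conclude that the bssA-carrying population grew by roughly two orders of magnitude in a toluene-dependent way. Run it as planned, and report the result as an approximately hundredfold rise in bssA copies per millilitre.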